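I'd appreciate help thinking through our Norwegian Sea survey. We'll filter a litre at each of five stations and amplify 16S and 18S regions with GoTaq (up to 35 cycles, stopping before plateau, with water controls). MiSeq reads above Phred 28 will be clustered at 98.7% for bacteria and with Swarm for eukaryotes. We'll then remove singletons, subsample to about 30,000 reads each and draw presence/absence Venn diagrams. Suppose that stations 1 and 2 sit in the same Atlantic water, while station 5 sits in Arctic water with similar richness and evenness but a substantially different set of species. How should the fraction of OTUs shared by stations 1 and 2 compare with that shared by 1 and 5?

A presence/absence diagram gives an OTU with two reads the same weight as one with thousands, so the rare tail needs attention. At 30,000 reads, an organism contributing one read in 30,000 is missed about 37% of the time. Even identical communities will therefore show many apparently exclusive OTUs. PCR errors and chimeras that survive clustering and singleton removal will add more.

These effects lower overlap in both comparisons. With equal depth, the same processing and similar richness and evenness, they should do so to a broadly similar degree. Erasing the contrast would require spurious or sporadically detected OTUs to overwhelm the lists, whereas common and moderately abundant organisms will be detected reliably. Those will mostly recur at stations 1 and 2, while many will be replaced at station 5.

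Marker resolution could also narrow the gap, since closely related Atlantic and Arctic organisms may fall into one OTU. However, 98.7% clustering and Swarm are fine enough that a substantially different species set should remain distinguishable.

Stations 1 and 2 should therefore share a clearly larger fraction of OTUs than stations 1 and 5, for both 16S and 18S, calculated as shared OTUs divided by the total found in each pair. The Atlantic pair will still fall well short of 100%, and its overlap provides a practical baseline for sampling noise and local patchiness. The further drop with station 5 reflects the difference in communities, although any individual rare OTU seen at one station cannot be assumed absent from the others.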